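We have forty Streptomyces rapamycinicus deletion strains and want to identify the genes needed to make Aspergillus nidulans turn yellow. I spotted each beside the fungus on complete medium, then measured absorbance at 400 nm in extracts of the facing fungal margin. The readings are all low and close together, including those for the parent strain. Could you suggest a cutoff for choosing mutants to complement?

First repeat the pairings on buffered agar with no added carbon or nitrogen, feeding each partner only from its own 15 mm plug. Use M79 agar for the bacterium and supplemented Aspergillus minimal agar for the fungus.

This gives thin mycelium, in which induction shows clearly. Dense mycelium barely responds, possibly because the inducer is spread across too much biomass, and switching the whole plate to minimal medium would still give dense growth. No cutoff can identify a loss of activity while the parent itself looks inactive.

Support for this design is qualitative, so pilot it with the parent and a fungus-only control. Allow about seven days at 30°C and choose a spacing at which the parent induces colour before contact. The control should remain uncoloured. Verify orsellinic and lecanoric acid by LC-MS.

Then test the mutants in replicate at that spacing, with equal inocula and both controls in every batch. Complement those that grow normally but repeatedly leave equally sparse mycelium as pale as the fungus-only control.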